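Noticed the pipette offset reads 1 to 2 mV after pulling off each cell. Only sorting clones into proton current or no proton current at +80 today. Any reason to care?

No, carry on. An offset of 1 to 2 mV after a cell is normal electrode drift, and testing at +78 or +82 won't change whether a clone has proton current. Just zero each new pipette in the bath as usual.

If it starts exceeding about 5 mV or creeps while you watch, rechloride the wire and check the bath reference.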